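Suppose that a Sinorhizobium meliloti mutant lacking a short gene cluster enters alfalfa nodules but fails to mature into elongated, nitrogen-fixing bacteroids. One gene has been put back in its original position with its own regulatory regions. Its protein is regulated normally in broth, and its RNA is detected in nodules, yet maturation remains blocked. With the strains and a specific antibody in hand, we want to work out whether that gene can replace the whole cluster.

Rescue requires both that the protein be present and that it suffice. Failure therefore demonstrates insufficiency only once presence is established.

At steady state, P = kR/d, where P is protein, R is transcript, k is translation rate per transcript and d is the protein loss rate constant. Broth measurements do not fix k or d in nodules, so detecting R there cannot establish P. We must immunostain nodule-derived cells.

That measurement needs a zero and a level known to work. Inoculate parallel plants with the deletion for background and an intact-cluster add-back for the rescuing level, alongside wild type and the single-gene strain. Stain broth cells identically as a technical control.

Expression may also depend on maturity. Therefore, compare intensity, location and positive fraction within morphological stages, sampling before the strains diverge if expression allows.

It follows that normal protein without maturation shows insufficiency, provided the cluster rescues. Absent protein leaves the question open. It implicates the construct if stage-matched controls are positive, but could be cause or effect if the expressing stage is never reached.

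The precedent is narrow and comes from Leishmania, so only staining will show whether this strain is affected.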